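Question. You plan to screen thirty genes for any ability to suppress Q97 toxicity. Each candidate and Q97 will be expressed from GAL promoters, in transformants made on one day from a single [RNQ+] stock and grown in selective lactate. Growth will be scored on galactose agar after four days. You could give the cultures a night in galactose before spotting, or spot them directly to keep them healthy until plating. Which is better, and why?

Model answer. Differences in strain history might be suspected, but all transformants share one stock and one age.

The important feature is simultaneous onset of a stress and its countermeasure. Such a design rewards speed, so a countermeasure that works gradually can look like none at all. The stress is Q97, which aggregates in nearly all expressing cells within six hours, and the countermeasure is a candidate that is barely expressed until plating. Direct spotting would tend to lose slow suppressors, although the screen is meant to include them.

The overnight route is better. It does not separate the two inductions, but in this system it is known to give uniform rescue while inactive genes still fail. Direct spotting can leave only isolated colonies even with Hsp104. Gradual depletion of Rnq1 seeds, with outgrowth of protected cells, is the probable explanation.

Preinduce in selective 2% galactose, with Hsp104 and empty vector alongside, then equalize densities and spot tenfold dilutions. Call hits from reproducible, even growth beyond vector. Spot the remaining lactate cultures too, and treat colonies that recur with a candidate, but not with vector, as supporting evidence.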